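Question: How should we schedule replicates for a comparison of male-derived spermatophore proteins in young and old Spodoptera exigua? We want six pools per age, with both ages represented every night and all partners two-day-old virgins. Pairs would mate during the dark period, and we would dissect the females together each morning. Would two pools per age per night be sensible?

Best answer: Night-to-night variation is the familiar worry, but having both ages each night covers it.

Your timetable leaves one animal's product sitting in another for varying periods. Such a sample can gain the recipient's molecules while losing its own, and replication cannot correct a consistent bias. Female proteins could enter your lists, and if older males mate later, their fresher samples could mimic an age effect. One male protein nearly disappears within eight hours inside females.

Build the schedule around watched matings instead. Separate each pair gently at five minutes, and the male will go on to complete his spermatophore outside her. Completion time and success rate are not established, so pilot both ages before fixing pools per night, checking the products against natural spermatophores. Cleavage occurs externally too, which implicates male proteases, so stagger pairings enough to snap-freeze every complete specimen after the same short delay. Pool them afterwards, and extract with protease inhibitors.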